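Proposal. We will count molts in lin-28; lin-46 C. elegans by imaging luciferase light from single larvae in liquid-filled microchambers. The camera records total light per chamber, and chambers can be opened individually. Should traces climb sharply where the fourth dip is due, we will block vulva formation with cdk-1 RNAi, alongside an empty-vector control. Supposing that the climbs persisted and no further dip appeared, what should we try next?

Review. Your fallback treats an injury that has been inferred from brightness and never seen. A remedy aimed at one source of an ambiguous signal will disappoint if another source is responsible, and its failure is easily mistaken for too weak a dose.

Removing the vulva can uncover further molts in animals that really burst, such as let-7 mutants. If your animals are injured elsewhere, you could spend weeks strengthening the RNAi, or conclude wrongly that their program contains only three molts.

Look at the head next. In liquid multiwell assays of this genotype, a steep rise replacing a dip can mark failed shedding of the pharyngeal cuticle. Why that yields more light is unknown. Your chambers also hold liquid, which makes the same defect plausible, but it needs confirming in this device.

Stop a run after the climbs, open the chambers, and mount each animal with its trace identified. Include some with four normal dips. Do not use agar-grown animals for convenience, since they look normal. By DIC, check for old cuticle attached through the mouth plug or a partly torn-out pharynx, and check the vulval region for extruded tissue. If you find failed shedding, drop the RNAi and record a defective fourth molt, stating the chamber conditions.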